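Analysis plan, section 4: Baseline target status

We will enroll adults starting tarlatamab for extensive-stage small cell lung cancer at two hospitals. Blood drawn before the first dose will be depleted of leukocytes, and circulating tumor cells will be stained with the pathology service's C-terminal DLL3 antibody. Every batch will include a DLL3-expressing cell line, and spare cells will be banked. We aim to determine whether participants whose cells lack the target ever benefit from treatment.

Most analysts would first label unstained samples target-negative. We will instead code them "cytoplasmic epitope not detected," because altered splicing may remove our antibody's tail epitope while preserving tarlatamab's extracellular site. Batch controls cannot reveal this. Where negative cells are abundant, we will stain banked cells for the extracellular domain and sequence the transcript's tail-encoding region alongside a positive-staining control. Surface staining with altered splicing will support a false negative, while two negative stains with scant transcript will support low expression. The mechanism is unproven, so reclassification will be exploratory.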